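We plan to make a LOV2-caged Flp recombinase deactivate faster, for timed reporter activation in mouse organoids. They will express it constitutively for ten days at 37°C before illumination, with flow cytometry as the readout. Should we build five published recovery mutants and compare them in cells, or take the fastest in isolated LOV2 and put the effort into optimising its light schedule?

The second route assumes that an intervention does only what it was selected for. Biological functions share parts, so a targeted change often hits something else, and the combined effect is attributed to the target. Immunologists face this with Sec22b knockdown: it blocks one delivery route, but can also deplete endosomes needed for antigen presentation, possibly by misrouting.

Your target is recovery, and the exposed bystander is Flp's restraint in darkness. The same residues might support both, although that is untested. Ten days of slight leak could permanently label many cells, which you would then date to the light pulse.

Build the five. In yeast LOV2–Cre, recovery mutations often raise dark activity, and some changes abolish the light response. Other groups have had mixed results, so your Flp needs its own test. Grow each mutant beside the parent for the full ten days, with and without the final illumination. Report dark fractions separately, and discard leaky or unresponsive constructs.

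Test survivors at pulse periods of 10 and 60 seconds, lit for 10–50% of the time. A faster switch should lag across long gaps and catch up as they shorten. Choose on that basis, because the fusion may gain far less speed than the isolated domain.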